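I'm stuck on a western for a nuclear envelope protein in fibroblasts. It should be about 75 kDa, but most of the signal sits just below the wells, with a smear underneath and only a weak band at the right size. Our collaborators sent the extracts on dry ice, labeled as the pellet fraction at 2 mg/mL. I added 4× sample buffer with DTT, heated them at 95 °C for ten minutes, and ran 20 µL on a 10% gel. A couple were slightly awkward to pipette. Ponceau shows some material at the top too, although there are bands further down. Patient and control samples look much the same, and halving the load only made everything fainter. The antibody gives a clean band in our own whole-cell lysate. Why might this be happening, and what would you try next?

My best bet is that the protein is aggregating during heating. Many nuclear envelope proteins are membrane proteins, which can clump at 95 °C even in SDS, particularly in a concentrated pellet fraction. Your clean lysate blot argues against an antibody problem, and halving the load wouldn't undo aggregates.

These are the causes I'd consider, in order:

1. Heat aggregation. Take fresh aliquots, since boiled ones rarely recover, and compare 30 minutes at room temperature, 30 minutes at 37 °C and 10 minutes at 70 °C with your usual boil.
2. DNA or incompletely dissolved pellet. Nuclear pellets carry chromatin, which would explain the awkward pipetting. If the samples are stringy, sonicate briefly, or treat with Benzonase and 2 mM magnesium chloride before adding SDS. Spin at 16,000 g for 10 minutes at room temperature and load the supernatant.
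3. An incompatible extraction buffer. Ask your collaborators exactly what the pellets are in, and whether they were heated or crosslinked. Guanidine or high potassium precipitates SDS, so look for cloudiness when you add sample buffer. If either is present, you can clean up by methanol/chloroform precipitation and redissolve without overdrying. Guanidine extracts can also run directly if all are matched at about 3 M. Run at 80 V until precipitate forms and the dye enters the stack, then power off, flush the wells and replace the buffer to clear the deposit and salt. Recovery is uncertain, so check your band against a cleaned aliquot.
4. Disulfide crosslinking. Old DTT may not reduce the sample fully, so use a fresh 50 to 100 mM final concentration throughout.

One gel should separate the main possibilities. Run the temperature series on one control extract, with and without sonication, at 10 to 20 µg per lane beside your own lysate. Leave the stacking gel on for transfer so you can see trapped material. If signal moves to 75 kDa with gentler heating, you have your answer, whereas improvement only after sonication points to DNA or poor solubilization.

If neither helps, try sample buffer containing 8 M urea at room temperature, or ask for frozen cell pellets and lyse them your way. Hold off comparing patients with controls until most of the signal enters the gel, because the weak band may not be representative.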